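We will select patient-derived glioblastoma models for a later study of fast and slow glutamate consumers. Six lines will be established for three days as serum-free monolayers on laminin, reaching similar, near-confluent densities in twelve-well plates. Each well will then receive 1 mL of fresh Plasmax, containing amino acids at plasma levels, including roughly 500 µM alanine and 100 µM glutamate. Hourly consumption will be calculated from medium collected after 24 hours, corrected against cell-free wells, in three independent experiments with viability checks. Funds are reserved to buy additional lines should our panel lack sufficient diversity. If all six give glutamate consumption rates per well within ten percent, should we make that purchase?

How much glutamate does each well hold? One millilitre at 100 µM contains 100 nmol. Over 24 hours, the largest rate I could possibly calculate is about 4.2 nmol per hour. Any line that nearly empties the well will give that number.

Could the cells get there? A near-confluent well holds perhaps 400,000 cells. Each would need to remove about 10 fmol per hour. With roughly 0.1 mg of protein per well, that is under 1 nmol per minute per milligram. Astrocyte-like cells can transport glutamate faster than that. Their transporters also work well at tens of micromolar, so uptake would continue as the supply fell.

Don't glioma cells usually release glutamate? Many do, especially conventional lines grown in serum. But serum-free, patient-derived cells can retain astrocytic traits. Even for these, results on rapid clearance differ between labs. In the outcome you describe, all six are net consumers anyway.

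So what would close agreement mean? One line might clear the well in four hours and another in sixteen. They would differ fourfold, yet look identical the next day. I find that more plausible than six separate tumours agreeing within ten percent. Would the controls catch it? Cell-free wells correct for evaporation and chemical changes. Similar densities make cell number a minor concern. Viability could stay high because glutamine and other nutrients remain. None of these reveals when the glutamate ran out. Alanine has its own larger pool and cannot vouch for glutamate either.

I would not buy more lines on that result. I think it would most likely reflect glutamate exhaustion, especially if the rates cluster near 4 nmol per hour. Check the concentration left in the 24 hour samples. Then repeat with the same six lines, sampling from about half an hour to eight hours, and calculate rates while most of the glutamate remains. Spend the funds only if those early rates also agree.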